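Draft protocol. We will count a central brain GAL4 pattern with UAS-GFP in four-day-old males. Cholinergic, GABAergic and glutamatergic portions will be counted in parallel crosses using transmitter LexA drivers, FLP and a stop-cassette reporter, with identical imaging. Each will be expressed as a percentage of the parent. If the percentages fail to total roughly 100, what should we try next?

Comments. The portions and their total are defined by different labelling systems. Nothing then guarantees that the portions lie within the total, and more replicates cannot make them do so.

These intersections may include neurons outside the UAS-GFP pattern, inflating the percentages. Sums can approach twice the parent count, although how commonly and why are unknown. Rescaling to 100 would merely hide the problem. Treat nesting as unverified and proceed as follows.

1. Stain all three intersections for GABA to assess purity and overlap. If mutually exclusive classes outnumber the parent, suspect outside cells.
2. Compare positions and projections between genotypes, and examine controls lacking FLP.
3. Report the counts separately, without ratios or remainders, even if they add up.
4. Obtain percentages within parent flies, scoring GFP cells by GABA staining or by in situ hybridisation for ChAT and VGlut.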